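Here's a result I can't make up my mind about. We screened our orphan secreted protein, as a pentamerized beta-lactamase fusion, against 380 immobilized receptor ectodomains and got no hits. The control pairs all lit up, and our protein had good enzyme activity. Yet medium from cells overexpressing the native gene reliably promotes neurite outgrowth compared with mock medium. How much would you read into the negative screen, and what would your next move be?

I'd read very little into it. The controls validate the platform, but beta-lactamase activity only shows that the enzyme folded. Your protein could be blocked by the tag or need processing, and its receptor could be missing or misfolded in the panel. Ectodomain screens also generally miss multipass receptors, heteromeric complexes and glycans.

My next move would be to test whether the protein itself drives outgrowth, since overexpression could make cells release something else. Immunodeplete the conditioned medium alongside a control IgG depletion, then add back purified protein. Without an antibody, use a small tag that preserves activity. In the same experiment, test the screening fusion at roughly 1 to 100 nM against an irrelevant pentamer.

If activity survives confirmed depletion, suspect an induced factor or a fragment the antibody misses, and fractionate the medium. If depletion removes activity but the fusion is inactive, move the tag to the other end and check for cleavage by western blot. A bulky tag can mask a binding site near one terminus even when the predicted binding domain is intact. Before rescreening, titrate both orientations on the responsive neurons and choose one whose binding rises with dose above the irrelevant pentamer.

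If the fusion is active, you have a validated probe, so test binding to the responsive neurons, with excess untagged protein for specificity and heparinase treatment for heparan sulfate dependence. Specific binding would justify expression cloning from neuronal cDNA or a CRISPR knockout screen in a line that binds, both of which reach receptors your panel couldn't.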